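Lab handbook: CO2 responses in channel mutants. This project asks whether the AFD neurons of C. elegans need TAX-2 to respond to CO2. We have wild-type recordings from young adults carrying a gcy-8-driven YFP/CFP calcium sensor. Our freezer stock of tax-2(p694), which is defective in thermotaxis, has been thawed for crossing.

The p694 deletion lies in the promoter, so defective thermotaxis does not prove that AFD lacks all TAX-2 function. AFD's late CO2 rise is enhanced in p694 but absent in the null ot25.

1. Cross the same sensor into both alleles and confirm them by sequencing. The null tests requirement, while p694 offers normal brightness.
2. Keep and genotype dim progeny, because gcy-8 expression falls in the null.
3. Measure baseline brightness and lengthen null exposures. Match wild-type settings to each mutant so comparisons are fair.
4. Image 10–20 animals per genotype across several days, using three-minute pulses of 3% CO2 in 21% O2. Include mock switches to reveal artifacts.
5. Calculate (Rf − R0)/R0 separately for the dip, late rise and removal spike, since averaging can cancel opposing phases. Rf is YFP/CFP during the phase. R0 precedes onset or, for the spike, removal.
6. Call a phase absent only if a wild-type-sized change would exceed the noise.
7. Trust shared defects most, because the alleles' disagreement remains unexplained. Expect some response to survive in both.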